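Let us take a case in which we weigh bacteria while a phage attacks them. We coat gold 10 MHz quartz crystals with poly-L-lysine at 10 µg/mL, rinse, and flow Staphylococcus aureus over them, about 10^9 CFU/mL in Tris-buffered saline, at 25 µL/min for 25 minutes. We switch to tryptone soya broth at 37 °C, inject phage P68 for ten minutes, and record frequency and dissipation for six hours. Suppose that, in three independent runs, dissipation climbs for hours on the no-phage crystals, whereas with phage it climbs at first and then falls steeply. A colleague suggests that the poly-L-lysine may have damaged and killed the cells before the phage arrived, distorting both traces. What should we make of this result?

It helps to start with what the crystal senses. At 10 MHz the shear wave reaches only about 180 nm into the liquid, so dissipation reports the amount, softness and attachment of material near the surface. It is not a direct measure of viability or cell mass.

Poly-L-lysine can damage bacterial membranes, and some cells touching it may be injured. To explain your result, though, it would have to disable most of the population. A rinsed coating from 10 µg/mL leaves little free polymer, and S. aureus has a thick wall between its membrane and the surface. If the cells were dead, I would expect a step on switching to warm broth, followed by a plateau or slow drift in both groups. Broth adsorption and temperature equilibration would not readily give hours of rising dissipation. Dead cells would also not support phage replication, and the coating is the same in both groups, so it cannot by itself explain why only one falls.

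The other possibility is that the fall reflects cells leaving the surface intact. Flow and overgrowth can shed cells, but the controls experience both and keep climbing. A disturbance from the injection should appear during or shortly after those ten minutes. If the phage were doing nothing, the traces would continue upward together. A continued rise followed by a steep fall is instead what infection, a latent period and spreading lysis would produce.

I would read this as growth on the control crystals and phage-induced lysis on the treated ones, with any poly-L-lysine injury too small to change that conclusion. The fall probably includes both the collapse of cells and the removal of their debris, so its size should not be converted directly into a mass or a percentage killed.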